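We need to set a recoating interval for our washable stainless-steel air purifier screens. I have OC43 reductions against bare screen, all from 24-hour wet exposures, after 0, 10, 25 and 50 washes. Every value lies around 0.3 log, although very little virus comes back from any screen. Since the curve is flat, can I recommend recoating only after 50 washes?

Not yet. Bare steel filter can remove upwards of four logs of OC43 under those conditions, so your curve could stay flat even if the coating washed off entirely.

Check your screen by repeating with three sterile plastic dishes, identically inoculated, covered, incubated and recovered. Plastic minus bare steel, in mean log titres, measures the metal's contribution beyond decay. If it is large, retest every wash level with 75 µL dried uncovered in a safety cabinet for about three hours. Confirm that steel now matches plastic, then set the interval from where bare minus coated declines.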